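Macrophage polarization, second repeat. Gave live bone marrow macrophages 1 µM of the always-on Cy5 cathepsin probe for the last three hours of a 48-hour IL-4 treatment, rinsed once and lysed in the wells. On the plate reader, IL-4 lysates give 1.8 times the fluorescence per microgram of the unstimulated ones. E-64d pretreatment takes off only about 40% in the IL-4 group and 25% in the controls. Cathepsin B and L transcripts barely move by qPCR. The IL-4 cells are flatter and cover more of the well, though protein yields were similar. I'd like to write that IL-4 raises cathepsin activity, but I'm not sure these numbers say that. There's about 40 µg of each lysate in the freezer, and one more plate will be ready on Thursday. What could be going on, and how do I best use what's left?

Not yet, because the plate reader also counts unreacted probe and probe bound to serum albumin. One rinse can leave both behind, which may explain much of the signal surviving E-64d, and IL-4 can increase uptake by endocytosis. Your E-64d-sensitive signal is encouraging at nearly threefold higher (0.72 versus 0.25), and activity can rise without transcription, but better probe delivery could also explain it.

- Run 20 µg of each lysate by SDS-PAGE, cut off the dye front and scan for Cy5. Quantify the E-64d-sensitive bands at 25 to 35 kDa against total protein. Bands surviving E-64d in that range suggest incomplete blocking, but one near 66 kDa is probably albumin and should be excluded.
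- Blot the remainder for cathepsins B and L to check mature enzyme levels.
- On Thursday, wash unlabeled cells three times to remove serum, then bypass uptake by lysing at pH 5.5 with DTT. Label equal protein with 1 µM probe for an hour, with and without E-64d pretreatment.

Stronger cathepsin bands both ways would support your claim. An increase only in live cells points to uptake or lysosomal conditions.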